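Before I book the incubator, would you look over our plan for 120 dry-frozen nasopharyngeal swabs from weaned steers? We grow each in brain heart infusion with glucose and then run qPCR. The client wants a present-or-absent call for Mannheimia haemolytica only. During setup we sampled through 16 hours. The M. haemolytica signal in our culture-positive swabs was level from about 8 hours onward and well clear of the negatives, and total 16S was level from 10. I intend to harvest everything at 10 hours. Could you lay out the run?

Ten hours is a sound choice. Harvesting at the total 16S plateau causes trouble when a wanted species is still rising, as Histophilus somni and Pasteurella multocida can be until around 14 hours. Your only target is M. haemolytica, and you have seen it level off before your proposed harvest. There is no late target to wait for, so proceed as you intended.

1. Arrange batches so that every swab gets the same incubation time. Include a known-positive swab, a known-negative swab and an uninoculated broth in each batch.
2. Place each swab head in its own vessel under the conditions you used during setup. The usual recipe is 14 mL of brain heart infusion with 1% glucose at 35°C, stirred vigorously under an air-permeable seal.
3. At 10 hours, remove 1 mL, pellet it and discard the supernatant. Extract the pellet promptly or freeze it so that growth stops.
4. Extract all pellets by the same procedure, with an extraction blank alongside. Measure the DNA and bring the samples to the same concentration.
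5. Run the M. haemolytica qPCR with equal DNA input, standards and a no-template control. Run 16S as well to confirm that each swab extract contains amplifiable bacterial DNA.
6. Check the controls before reading the samples. Investigate any batch with a contaminated blank or a failed positive, and repeat the extraction or assay where needed.
7. Call samples against a cutoff fixed in advance, because culture-negative swabs can give some signal. Validate that cutoff on swabs of known status that were not used to choose it.
8. Report M. haemolytica as detected or not detected after enrichment. Do not present copy numbers as the load in the animal, since growth in broth changes both numbers and proportions.

You can book the incubator for 10-hour runs without another time course.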